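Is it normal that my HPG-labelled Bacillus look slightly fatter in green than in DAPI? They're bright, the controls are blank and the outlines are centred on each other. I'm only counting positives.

Yes, that's normal, and it won't affect your counts. DAPI stains the DNA, which is concentrated in the nucleoid, while HPG labels new protein throughout the cell, so the green outline is usually a little wider. Green light also gives slightly lower resolution than blue, and bright signals look broader on screen.

With blank controls and centred outlines, you can carry on as you are. Identify cells in DAPI and score each for green, keeping the exposure and threshold the same for samples and controls. Bacillus often forms chains, and a dividing cell can hold two nucleoids, so use one consistent rule for what counts as a cell. If neighbours merge in green, shorten the exposure for the whole set.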